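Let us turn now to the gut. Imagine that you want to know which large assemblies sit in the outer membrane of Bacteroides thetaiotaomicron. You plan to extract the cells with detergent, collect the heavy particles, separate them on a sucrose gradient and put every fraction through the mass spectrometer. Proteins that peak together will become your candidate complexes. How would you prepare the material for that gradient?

Selecting heavy particles can also select proteins attached to cell wall. In one Porphyromonas gingivalis mutant, OmpA-like proteins swamp PorK/N rings under a protocol using lysozyme before lysis, yet the rings dominate under one that digests and washes afterwards.

Bacteroides may behave differently, so if those proteins crowd your fractions, test a small portion. Lyse with detergent, clarify, pellet, digest with lysozyme at 37 °C in detergent, salt and EDTA, and pellet again. Compare equal proportions of both pellets and the last supernatant. Adopt the treatment if the contaminants wash out while your assemblies stay pelleted with full-length subunits.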